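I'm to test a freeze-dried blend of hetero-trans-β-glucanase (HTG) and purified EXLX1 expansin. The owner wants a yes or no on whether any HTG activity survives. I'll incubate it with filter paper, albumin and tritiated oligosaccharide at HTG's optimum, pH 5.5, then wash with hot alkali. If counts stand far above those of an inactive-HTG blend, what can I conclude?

I have two proteins cooperating under conditions selected for just one, and such conditions can understate the other's contribution. Indeed, expansin's stimulation of HTG is insignificant at pH 5.5 and greatest at 4.5, for reasons unknown. To assess the expansin, I'd have to choose the pH by the contrast with and without it.

Its contribution may well be muted here too, but that can't change the owner's answer. Expansin doesn't graft label by itself, so covalently labelled paper requires working HTG, however much or little help it gets.

I'll run triplicates at pH 5.5 with the normal albumin and washes, and subtract the inactive blend's counts. A clear excess will mean yes, active HTG survives freeze-drying.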